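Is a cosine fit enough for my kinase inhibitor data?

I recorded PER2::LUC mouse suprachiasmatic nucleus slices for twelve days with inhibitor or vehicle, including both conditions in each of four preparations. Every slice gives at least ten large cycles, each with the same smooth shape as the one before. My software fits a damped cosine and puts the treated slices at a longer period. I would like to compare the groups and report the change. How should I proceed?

Yes, the fit is suitable. The choice of estimator becomes a worry when a recording holds only a few shallow cycles whose shape changes. Peaks, troughs and crossings can then drift differently enough to give significant effects of opposite sign. With such data, you would analyze the cosine fit, peaks, troughs, and rising and falling crossings separately, and call a conflict unresolved.

You have ten or more large cycles of constant shape, so all those markers advance together. Even a stray marker matters little. Misplacing the last of ten troughs by two hours alters the mean interval by about 13 minutes, compared with an hour if you had only three. Go ahead with the ordinary analysis.

1. Delete spikes and the first 12 hours. Subtract a centered 24-hour moving average and smooth over three hours. Use the same window for every slice, such as hours 24 to 264.

2. Document rhythmicity by removing an exponential trend from the raw data and testing the circadian spectral peak against a 1/frequency² background. Give the proportion passing per group, which should be high for slices like yours.

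3. Fit y = A·exp(−kt)·cos(2πt/τ + φ), where A is amplitude, k is damping rate, τ is period and φ is phase. Overlay each fit on its trace, as you would for any regression, to see that it stays in step to the end.

4. Take one τ per slice and calculate the treated mean minus the vehicle mean. Shuffle the labels within preparations 10,000 times, and see how often the shuffled difference is at least as far from zero as yours. Apply a Bonferroni correction if you are testing several doses.

5. Report the difference in hours, with its confidence interval, p-value and the numbers of slices and preparations.

If the test supports the increase, you can state plainly that the inhibitor lengthened the period.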